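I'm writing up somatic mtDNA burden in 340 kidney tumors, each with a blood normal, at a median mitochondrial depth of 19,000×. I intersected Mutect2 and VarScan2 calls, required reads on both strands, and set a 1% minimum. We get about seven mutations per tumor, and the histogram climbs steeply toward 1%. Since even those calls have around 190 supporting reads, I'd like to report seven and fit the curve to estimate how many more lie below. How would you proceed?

I would hold back the seven and drop the extrapolation. That steep climb is also what you would see if your cutoff were slicing through the upper tail of systematic error, and the count could be several times too high.

Having 190 reads makes sampling noise small, but a reproducible error gathers reads just as a mutation does. It can fool both callers, appear on both strands, and look somatic by reaching 1.2% in the tumor and only 0.8% in blood. Let the substitution spectrum decide how low you go.

First, assemble a trusted set from your intersection. Require over 5% in tumor, under 1% in blood and two or more reads on each strand, and discard positions 513–525 and 3105–3109.

Second, plot that set by strand and trinucleotide context. Genuine mutations are predominantly C>T on the heavy strand and T>C on the light strand. Handle the control region separately, as its bias runs the other way.

Third, draw matching plots for 1–2%, 2–3% and 3–5%. This is the decisive comparison. Be wary if the strands grow more alike or transversions increase, particularly T>G, even when there is no sign of C>A damage.

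Fourth, size any excess with (p − r)/(1 − r), where p is the suspect change's share of a bin and r is its share of the trusted set. The answer approximates the minimum false fraction, provided the real spectrum does not vary with heteroplasmy.

Fifth, stay at 5% unless all the bins you add match the trusted set. Compare the final burden and any recurrent sites with independent kidney cohorts.

In the paper, give the burden with its threshold and call abnormal lower bins unresolved. A 5% cutoff loses some true mutations and rests on limited evidence, so your plots may justify less. Claims about a large low-level population would need confirmation in independent, error-corrected libraries.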